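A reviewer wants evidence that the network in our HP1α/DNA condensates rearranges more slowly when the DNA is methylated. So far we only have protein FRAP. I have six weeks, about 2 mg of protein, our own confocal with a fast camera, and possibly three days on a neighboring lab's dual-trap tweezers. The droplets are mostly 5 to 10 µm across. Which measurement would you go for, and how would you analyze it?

I'd do passive bead tracking on your own confocal, backed by FRAP of labeled DNA. Tracking reports on network mechanics, while DNA FRAP follows the scaffold, which can be slow even when HP1α exchanges quickly. At 50 µM, 2 mg gives you roughly 80 reactions of 20 µL, enough for pilots and repeats.

1. Use the same DNA with and without methylation, mock-treating the control and confirming methylation by a sensitive restriction digest. Match salt, temperature and droplet age.
2. Add 100 to 200 nm PEG-coated fluorescent beads before condensation, aiming for one to three per droplet. Use sealed, passivated chambers.
3. Track beads at least 1 µm from any surface, at about 100 frames per second for a minute, then at 2 to 5 for ten minutes. Aim for 15 to 20 droplets per condition in each of three preparations.
4. Subtract whole-droplet motion and calculate the mean squared displacement (MSD). Measure the noise floor on immobilized beads of similar brightness, because localization error mimics elasticity.
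5. Take viscosity from the long-time linear region, using MSD = 4Dt and η = kT/(6πaD), where a is bead radius. If a plateau clears the noise, convert the noise-corrected MSD to the moduli G′ and G″ and fit both together to two Maxwell modes, or one if that suffices. Compare the slower time, provided it lies within your measured window. With two modes, the long-time MSD intercept divided by the slope gives only a mean time, and the inverse G′/G″ crossover frequency can follow fast chain motion instead of network rearrangement. If no slow time is resolved, report viscosity, which alone doesn't establish slower relaxation.
6. Bleach a small spot of labeled DNA in size-matched droplets and compare half-times and mobile fractions. Use preparations as your replicates throughout.

Spend week one checking that beads enter and move measurably. If they enter but barely move, use the tweezers for oscillatory or step-relaxation measurements with 1 µm beads in your largest droplets, again fitting for the slower time. If beads are excluded, use the tweezers for controlled fusion, remembering that fusion time per radius gives viscosity over surface tension. Pencil in those days for week four.

A longer relaxation time together with slower DNA recovery would answer the reviewer well.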